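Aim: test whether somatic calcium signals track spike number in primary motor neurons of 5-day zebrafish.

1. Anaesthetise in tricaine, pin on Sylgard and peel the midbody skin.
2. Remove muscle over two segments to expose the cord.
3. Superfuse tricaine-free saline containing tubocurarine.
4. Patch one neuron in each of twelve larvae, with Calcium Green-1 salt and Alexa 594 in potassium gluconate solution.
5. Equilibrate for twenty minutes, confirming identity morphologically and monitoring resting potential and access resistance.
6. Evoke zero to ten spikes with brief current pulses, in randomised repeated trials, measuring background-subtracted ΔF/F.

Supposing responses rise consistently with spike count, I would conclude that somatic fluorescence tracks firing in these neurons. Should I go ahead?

We are comparing trials within one neuron, so the question is whether a ten-spike trial differs from a one-spike trial in some way that could fake a calcium response. Dye loading is one candidate, because rising indicator concentration changes both brightness and buffering. Twenty minutes should bring a small soma close to equilibrium, and randomised order stops residual loading, bleaching or washout from lining up with spike count. Resting potential and access resistance will flag deterioration.

Movement would be more dangerous, since more motor spikes could mean more contraction, which randomisation would not fix. However, tubocurarine blocks neuromuscular transmission and the overlying muscle is gone. It may also alter synaptic input, but we are driving the cell directly. Tricaine would suppress sodium channels, but it has ample time to wash out, and the electrode shows which spikes actually occur.

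More spikes also require more injected current, so could the pulses themselves admit calcium? They might admit a little, but brief depolarisations to threshold should open far fewer calcium channels than the action potentials do. That is unlikely to account for a consistent graded response.

On the optical side, Alexa 594 is well separated from Calcium Green-1, and steady bleed-through would shrink ΔF/F without creating a trend. The same holds for residual background. Calcium Green-1 binds calcium tightly, so responses may compress towards ten spikes and decay slowly. That would matter if we claimed linearity or native calcium kinetics, but the claim is only that fluorescence rises with firing, and saturation works against finding that.

I would go ahead as planned. If responses rise consistently, I am fairly confident that somatic fluorescence tracks firing in these neurons over the tested range and recording conditions, with little risk that an artefact produced the relationship.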